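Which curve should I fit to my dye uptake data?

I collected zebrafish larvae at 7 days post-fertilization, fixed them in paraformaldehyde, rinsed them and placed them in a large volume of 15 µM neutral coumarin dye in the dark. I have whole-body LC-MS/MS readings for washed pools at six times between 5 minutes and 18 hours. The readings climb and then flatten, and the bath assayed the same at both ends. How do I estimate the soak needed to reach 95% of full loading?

Most people would start by fitting C(t) = Css × (1 − exp(−kt)), where Css is the plateau concentration, and that is the right choice here.

The equation can mislead with living larvae of this age. Their livers and kidneys work, and their uptake and elimination rates can change during exposure, so a drug such as valproate may be lower after a night than after an hour. Evidence for that decline is mixed, and anyone dosing live fish should check with a time course.

Your larvae, however, were fixed before they met the dye. They cannot metabolize or actively excrete it, so loading depends on diffusion and partitioning into tissue. Your bath also held steady, and your readings show a plateau.

Fit Css and k by nonlinear least squares, using the individual pools. Leave Css free, since tissue need not match the bath concentration. The time to 95% loading is ln(20)/k, or about 3/k. Inspect the residuals as you normally would, and round that time up to a convenient soak.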